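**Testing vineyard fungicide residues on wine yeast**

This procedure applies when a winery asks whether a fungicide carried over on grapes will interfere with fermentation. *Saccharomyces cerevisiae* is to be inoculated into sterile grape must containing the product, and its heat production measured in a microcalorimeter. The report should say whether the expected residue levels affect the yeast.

1. Prepare solvent controls and two doses bracketing expected residues, in triplicate from one inoculum, so that ordinary scatter can be measured. Use the client's must, because the answer may depend on the medium.
2. Log heat flow until it subsides almost to baseline. Early growth can look normal while later metabolism is suppressed. Uranyl does this to one *Lactococcus lactis* strain, and this run tests whether the fungicide does it to yeast.
3. Subtract yeast-free fungicide blanks to remove heat from chemical reactions.
4. Overlay heat flow against its running integral, cumulative heat. This compares cultures at similar progress and makes late differences clearer. Retain time plots to see lag.
5. Compare initial slopes, then later peak heights and positions. A late change exceeding both scatter and the slope's prediction reveals an effect that early rates miss, though not its cause.
6. Report every phase if you find such a change. If curves superimpose, or differ only by a constant heat-flow multiplier, report initial rate and lag for those doses in that must.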